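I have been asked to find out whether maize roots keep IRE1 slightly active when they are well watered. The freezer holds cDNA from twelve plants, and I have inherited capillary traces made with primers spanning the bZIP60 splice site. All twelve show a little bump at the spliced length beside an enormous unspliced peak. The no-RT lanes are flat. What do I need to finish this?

First I must amplify maize genomic DNA beside the cDNAs, at matched unspliced input, and subtract its spliced-size signal. PCR across the double hairpin can make that bump from unspliced template, which my no-RT tubes lack. The evidence comes from Arabidopsis, so this also checks maize. I will count only signals three standard deviations above the mean of the genomic replicates. If dilutions show that the big peak saturates whenever the bump is measurable, I will drop percentages and report background-corrected copies from a spliced RNA standard curve.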